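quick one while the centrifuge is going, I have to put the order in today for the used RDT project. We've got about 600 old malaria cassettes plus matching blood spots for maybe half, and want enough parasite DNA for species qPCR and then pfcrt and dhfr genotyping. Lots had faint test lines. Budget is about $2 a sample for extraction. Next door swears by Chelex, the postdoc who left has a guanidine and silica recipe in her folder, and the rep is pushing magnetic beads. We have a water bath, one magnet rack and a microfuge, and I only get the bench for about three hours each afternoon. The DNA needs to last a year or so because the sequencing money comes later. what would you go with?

I'd go with the guanidine and silica recipe, using generic spin columns. It should fit within $2 and gives cleaner DNA that stores more dependably than Chelex extracts, which matters with faint positives and a year's wait. Chelex recovers DNA well and would be my fallback if money tightened and you could genotype promptly. Beads are only worth it if the quote fits and you get a plate magnet.

Today, order about 750 columns with collection tubes, guanidine thiocyanate and the recipe's other ingredients, proteinase K, ethanol, filter tips and low-binding screw-cap tubes. That covers one extraction per patient plus controls and repeats. Use the blood spot wherever you have one, since it usually holds much more blood than the roughly 5 µL in a cassette. You'd need nearer 1,100 columns to extract both.

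Take two or three 3 mm punches per spot. For cassettes, cut up the nitrocellulose between the sample pad and test line, peeling off any plastic cover and cleaning tools between samples. Follow her recipe, but a typical version is an hour with proteinase K at 56 °C in digestion buffer, then guanidine and ethanol for binding, two washes, a dry spin and elution in 50 µL of warm low-EDTA TE. Cut strips the day before, and 22 samples plus a blank and a weak positive will fit into your three hours, making about six weeks of afternoons. If her recipe lyses directly in hot guanidine, keep that to one or two hours and elute the same afternoon, because overnight heating can lose scarce parasite DNA even while human DNA looks fine. That may not apply to a proteinase K digest, but compare parasite Cts on weak positives before lengthening it. Keep bleach away from guanidine waste.

Pilot about 20 matched pairs first, including faint lines, and try Chelex on spare punches. Take them through to the pfcrt and dhfr PCRs, because those single-copy genes will fail before a multicopy species qPCR does. Short nested amplicons help, though some faint tests will just be leftover antigen.

Freeze two aliquots at minus 20 °C or colder. If you can, amplify the genotyping targets now and freeze those products separately for sequencing later.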